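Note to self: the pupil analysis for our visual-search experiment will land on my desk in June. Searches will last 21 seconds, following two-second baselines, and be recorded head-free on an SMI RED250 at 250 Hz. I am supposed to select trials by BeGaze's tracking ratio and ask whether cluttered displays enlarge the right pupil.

I can't select on that alone. In head-free RED250 recordings, many trials pass because long gaps are labeled as blinks, and near-perfect ratios can conceal losing about a third of one eye's signal.

For every search and baseline, I'll count raw right-eye samples with positive diameter and no blink label, divide by seconds × 250, and find the longest blink. If large shortfalls or multi-second blinks appear, I'll exclude trials with blinks over 5,000 ms, or 500 ms in baselines. Those cutoffs are workable, if not demonstrably ideal. I'll write the counting script first.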